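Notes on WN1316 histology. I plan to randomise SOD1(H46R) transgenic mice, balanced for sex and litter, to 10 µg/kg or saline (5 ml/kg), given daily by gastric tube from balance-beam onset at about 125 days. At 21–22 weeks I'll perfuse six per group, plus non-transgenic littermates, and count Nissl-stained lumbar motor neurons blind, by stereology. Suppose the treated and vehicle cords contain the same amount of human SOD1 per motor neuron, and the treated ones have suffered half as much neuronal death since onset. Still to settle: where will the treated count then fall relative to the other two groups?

Let's start with what we count: Nissl-stained cells that still look like motor neurons. Sick neurons can shrink below a size cutoff, so a drug that preserved size could inflate apparent survival. Counting nucleoli in morphologically identified neurons limits that problem and excludes reactive glia. To erase a real halving of death, misclassification would have to favour the vehicle group substantially, and we have no reason to expect that.

Could the drug simply turn down the transgene? That would mimic protection by weakening the insult, but we have stipulated equal human SOD1 per motor neuron, so it doesn't explain this difference. If there were no protection at all, we would expect treated and vehicle counts to match, both well below the non-transgenic count.

Now we do the arithmetic. Call the normal count N, the loss before dosing A, and the later loss on vehicle B. Vehicle mice retain N − A − B, and treated mice retain N − A − B/2.

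So we expect the treated count to lie above vehicle and below the non-transgenic littermates. It will be halfway between them if little loss preceded onset, and nearer vehicle to the extent that neurons had already died. For illustration, with 100 normally, 80 at onset and 40 on vehicle, we would count 60.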